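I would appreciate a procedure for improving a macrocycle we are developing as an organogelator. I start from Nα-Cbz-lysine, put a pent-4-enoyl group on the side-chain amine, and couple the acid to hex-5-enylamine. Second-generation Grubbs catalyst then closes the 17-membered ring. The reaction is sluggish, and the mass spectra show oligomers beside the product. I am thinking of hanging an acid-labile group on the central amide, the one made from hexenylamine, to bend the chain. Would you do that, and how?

Yes, I would put 2,4-dimethoxybenzyl (Dmb) on that amide. The time to avoid this position is when its nitrogen sits immediately beside the reacting center. In twelve-membered lysine lactams closed between a phosphonate and an α-amido aldehyde, central Dmb can prevent closure, apparently through its bulk, and the ε-nitrogen is the right site. Your nitrogen is four methylenes from its alkene, which leaves the catalyst room to approach.

1. Stir hex-5-enylamine with one equivalent of 2,4-dimethoxybenzaldehyde in methanol until the imine has formed. Cool it, add NaBH₄, and isolate the secondary amine.
2. Couple this amine to your existing pentenoyl lysine acid using PyAOP and DIPEA. Allow longer than you did for the primary amine.
3. Purify the diene carefully, because leftover amine deactivates the ruthenium catalyst.
4. Dissolve it at about 1 mM in dry, degassed dichloromethane. Add 5 mol% of your catalyst and reflux under nitrogen, letting ethylene escape.
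5. Follow the reaction by LC-MS. The cyclic monomer is 28 mass units lighter than the diene. Watch for dimer too, and dilute further if it is prominent.
6. Quench with ethyl vinyl ether and purify on silica. Expect that you may have both alkene isomers, and assign them by NMR where the vinyl signals are resolved.
7. Deprotect a small portion first. Heating in 9:1 TFA/thioanisole at 50 °C for four hours takes off Cbz along with Dmb, so reinstall Cbz afterward if your gelator needs it.

A tertiary amide makes bent conformations more accessible, but I cannot predict how much this particular ring will gain. Run a few milligrams alongside your original diene at the same concentration, and include the ε-substituted version if you want to check both sites. If monomer recovery improves, carry on with your design.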